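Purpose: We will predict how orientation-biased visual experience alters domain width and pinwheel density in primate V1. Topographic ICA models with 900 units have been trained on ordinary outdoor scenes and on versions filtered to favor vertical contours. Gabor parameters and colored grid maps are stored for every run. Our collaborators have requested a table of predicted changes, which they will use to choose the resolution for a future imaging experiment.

Stage one will establish whether the baseline model has domains in visual space. Its grid is only locally retinotopic, so distinct grid domains can overlap in the image, and their widths may predict nothing about cortex.

After removing fits with mean absolute error beyond 12.5% of filter range, we will map orientation at the fitted centers without smoothing. Using four, five and six equal orientation classes, we will histogram each class's M centers in B ≈ M equal bins. We will rank D = Σ p log(pB), where p is each occupied bin's proportion, among 10,000 uniform M-point samples from that region. Synthetic domains with matched unit count, field size and realistic scatter will establish sensitivity.

Stage two will proceed only if D is high against both this reference and orientation shuffles at fixed centers. We will then test the biased models likewise and tabulate changes in surviving domains.

If D is ordinary or low, as we expect, we will withhold the table and recommend a model with verified global retinotopy.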